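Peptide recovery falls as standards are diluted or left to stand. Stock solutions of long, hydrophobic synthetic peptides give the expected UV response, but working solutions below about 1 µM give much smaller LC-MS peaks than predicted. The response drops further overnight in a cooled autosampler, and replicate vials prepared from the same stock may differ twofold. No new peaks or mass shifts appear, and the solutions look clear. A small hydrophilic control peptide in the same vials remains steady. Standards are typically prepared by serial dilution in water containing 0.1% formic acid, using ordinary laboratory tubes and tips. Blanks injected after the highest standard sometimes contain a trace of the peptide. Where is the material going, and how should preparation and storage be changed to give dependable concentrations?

The peptide is almost certainly adsorbing to tubes, tips and vials. Surfaces bind a limited amount, which is negligible in a stock but a large share of a dilute solution, and serial dilution compounds the loss. Acidified water keeps the hydrophilic control dissolved while doing little to keep a hydrophobic peptide off the walls. The trace in the blanks suggests that some also sticks in the injector or column.

Change the diluent first. Start with 30% acetonitrile containing 0.1% formic acid, and compare 20 to 50% for each peptide. If peaks broaden or split, inject less. Use low-binding polypropylene tubes, tips and vials, and avoid untreated glass. Prepare each standard in as few transfers as possible, adding peptide directly into diluent, ideally in the final vial. Keep fill volumes generous and consistent.

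Store stocks at 100 µM or more, solubility permitting, in single-use aliquots at −80 °C. Make working solutions daily and avoid drying them down. An isotope-labelled internal standard, added at the first step, corrects for subsequent losses. Treat samples and standards alike, or the calibration will be biased.

To confirm the cause, pass a 100 nM solution through five fresh tubes and compare it with an untransferred portion, in both the old and new diluents. Loss with transfer indicates adsorption. Reinject after 24 hours, aiming for agreement within about 15%.

If losses persist or organic solvent is unsuitable, add a carrier such as digested BSA at 10 to 50 µg/mL, checking for ion suppression. Aggregation is the next suspect, even in clear solutions, particularly if hard centrifugation lowers the concentration. In that case, remake the stock in DMSO, or in hexafluoroisopropanol for oxidation-prone peptides.

For carryover, use a needle wash of equal parts water, acetonitrile, methanol and isopropanol with 0.1% formic acid, and extend the column wash. Run standards from low to high, followed by blanks, and condition the system with a few peptide injections beforehand.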